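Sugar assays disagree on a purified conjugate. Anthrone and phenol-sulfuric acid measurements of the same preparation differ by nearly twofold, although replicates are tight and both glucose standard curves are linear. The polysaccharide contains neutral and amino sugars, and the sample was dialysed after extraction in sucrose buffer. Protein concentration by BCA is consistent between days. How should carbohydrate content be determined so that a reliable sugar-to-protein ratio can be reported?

Use acid hydrolysis followed by HPAEC-PAD to quantify the individual sugars. Anthrone and phenol-sulfuric acid respond differently to each neutral sugar and barely detect amino sugars, so glucose standards can give precise but inaccurate results in both.

First exclude residual sucrose, which reacts strongly in both assays. Pass an aliquot through a desalting column, or wash it repeatedly in a centrifugal filter, and reassay. A fall in sugar per unit protein indicates carryover. Unglycosylated carrier taken through the same process makes a useful blank.

For hydrolysis, start with 2 M trifluoroacetic acid at 120 °C for 1, 2 and 4 hours. Amino sugars may need 4 to 6 M HCl at 100 °C for 4 to 6 hours, run separately because this destroys neutral sugars. Treat authentic standards identically to correct for losses. Check the ratios against the known repeat, then calculate mass from residue weights, allowing for water loss and N-acetyl groups.

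Without HPAEC-PAD, use phenol-sulfuric acid calibrated with the same purified polysaccharide, or a sugar mixture matching its repeat. Quantitative NMR is a good alternative if you have milligrams.

Finally, check BCA once against amino acid analysis or A280, since consistency does not exclude bias. Remove free polysaccharide by size exclusion or affinity purification, and report the mass ratio with both methods and standards stated.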